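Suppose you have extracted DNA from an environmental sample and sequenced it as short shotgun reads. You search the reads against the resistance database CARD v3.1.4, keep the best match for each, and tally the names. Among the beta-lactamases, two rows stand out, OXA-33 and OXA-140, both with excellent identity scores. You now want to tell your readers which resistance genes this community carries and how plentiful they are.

Before you write down two genes, look at the references themselves. Align them against their whole family, the OXA-1 family, and watch the lengths. In this release, OXA-33 has 768 bases and OXA-140 has 705, and each is identical to a stretch of the 831-base OXA-4. A read from the shared region fits all three equally, so your software's choice means nothing. One gene gets several names, each with only part of its abundance.

Merge those rows, then, and make OXA-4 your candidate, even if it barely appears in your tally. Why not the famous OXA-1? Because the references you hit lead to OXA-4, and fame is no evidence.

Now test the candidate. Search again with ties retained to see how many reads are ambiguous. Assemble the sample, predict genes, and compare the complete gene with full-length references. Map the reads back, looking for even coverage and agreement wherever alleles differ. Finally, count each read once against the full gene, and report the family, the supported allele and the labels you merged.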